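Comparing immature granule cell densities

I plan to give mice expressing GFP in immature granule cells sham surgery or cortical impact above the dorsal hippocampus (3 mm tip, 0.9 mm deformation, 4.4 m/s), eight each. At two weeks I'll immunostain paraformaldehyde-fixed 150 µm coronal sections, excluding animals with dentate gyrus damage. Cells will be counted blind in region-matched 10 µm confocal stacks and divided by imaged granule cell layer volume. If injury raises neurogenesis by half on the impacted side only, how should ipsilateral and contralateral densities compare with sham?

The readout is the number of GFP-positive cell bodies per unit of granule cell layer, so it responds to the production and survival of immature neurons, their detection, and the volume in the denominator. Without any change in these, both hemispheres should match sham.

A false increase could come from shrinkage of the injured layer. Producing a 50% rise with no extra cells would require losing a third of its volume, which is unlikely once animals with dentate damage are excluded. Modest swelling or dispersion would work the other way, with a 10% expansion reducing a 1.5-fold rise to about 1.36-fold. The volumes already being measured will show any substantial change.

Autofluorescent macrophages and debris could also add signal on the impacted side. However, they concentrate near the lesion and look granular, unlike stained granule cell bodies with apical dendrites. They would need to add one false cell for every two real ones, which is implausible in confocal stacks of intact dentate gyrus.

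Cortical impact can kill immature neurons, potentially hiding increased production. That loss occurs mainly in the first few days, and by two weeks much of the transiently labelled population has been replaced by cells born around or after surgery. Residual loss could trim the increase, but the count remains a fair measure of net immature neuron abundance.

Under the stated assumption, ipsilateral density should be about 1.5 times sham and contralateral density about equal to sham, giving an ipsilateral-to-contralateral ratio near 1.5 in injured mice and 1.0 in shams. Each hemisphere should be compared with the corresponding sham side. Because each count is divided by its own imaged volume, neither the 150 µm section thickness nor the 10 µm stack depth changes these expected ratios.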